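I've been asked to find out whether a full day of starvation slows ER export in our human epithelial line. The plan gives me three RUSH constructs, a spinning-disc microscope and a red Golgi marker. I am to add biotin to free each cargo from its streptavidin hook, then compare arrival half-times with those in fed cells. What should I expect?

Three constructs sounds like three tests, but I start them all with the same switch. Whenever measurements lean on one fallible step, their errors travel together, and repetition mostly inflates my confidence. Clinical laboratories meet this when two different stains miss yeasts in a blood culture, perhaps because neither drop held any cells.

My equivalent of the drop is release. The clock starts when I add biotin, so it runs during uptake and unhooking too. If starved cells are slower at either, I'll see three delays and blame export for them all.

So I expect late arrival, without knowing what it means. What I couldn't have reasoned out is that other export assays can recover by 24 hours while RUSH remains slow. That evidence comes from one line, and release is only a possible explanation.

I'll replace one construct with an aggregating FKBP cargo that 50 µM SLF sets free. I'll also track endogenous SNAP-tagged ERGIC-53, which needs no switch at all. Each assay gets fed, 2-hour and 24-hour cells, with the short starvation checking that it can detect slowing. I'll write "general export defect" only if both additions slow along with RUSH.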